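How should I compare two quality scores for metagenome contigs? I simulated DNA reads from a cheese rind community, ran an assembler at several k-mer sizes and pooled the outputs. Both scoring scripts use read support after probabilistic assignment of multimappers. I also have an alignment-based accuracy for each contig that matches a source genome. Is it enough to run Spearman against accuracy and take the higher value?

Run it twice, with and without the bottom-scored contigs, because the winner can change.

Pooling assemblies tends to leave short contigs inside longer ones. The longer version can absorb the shared reads, sending a flawless short contig to the bottom of the scale. That is a fair verdict on redundancy, but your accuracy column doesn't measure redundancy. One script may suffer far more from this mismatch while grading everything else just as well.

Plot score against accuracy and look for a stripe along the bottom. Define a flag for each script, and check that the accurate flagged contigs really are contained and have hardly any assigned reads. Other contigs down there may be misassembled.

Get both correlations on all matched contigs, averaging tied ranks. Then remove the union of the flagged sets and repeat. Publish both versions with row counts, flag rules, flag totals and paired bootstrap intervals on the differences. The trimmed version alone won't do, since the scores chose its rows. Claim a winner only when the versions agree. If the stripe is sparse, expect little change.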